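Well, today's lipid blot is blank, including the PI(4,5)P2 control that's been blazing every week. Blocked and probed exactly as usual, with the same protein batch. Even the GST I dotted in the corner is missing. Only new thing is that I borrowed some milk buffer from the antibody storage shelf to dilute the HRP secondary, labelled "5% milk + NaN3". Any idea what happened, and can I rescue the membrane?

It's almost certainly the azide. NaN3 inhibits horseradish peroxidase, so your secondary probably bound normally but couldn't drive the ECL reaction. The missing GST dot fits, because it doesn't depend on lipid binding and so points to a detection failure. There's no reason to suspect your protein or lipids.

The membrane is well worth rescuing, provided you keep it wet. Wash it four times for 5 minutes in plenty of your usual wash buffer, in a clean dish. Then incubate for an hour with fresh HRP secondary at the normal dilution in newly made, azide-free blocker, wash as usual and develop with fresh ECL. Washing alone can restore some activity, but I wouldn't rely on it. Don't strip the membrane, as that can remove both the bound protein and the lipids.

To confirm the cause while it washes, add a microlitre of the suspect secondary dilution, if you still have it, to about 100 µL of ECL, and do the same with a fresh azide-free dilution. Image them together. A much brighter fresh sample supports azide, while two dark samples mean you should check the ECL and the secondary stock.

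Use the GST dot to judge the rescue. If both it and PI(4,5)P2 return, you have a usable qualitative result, though the extra washing may have cost you weak spots. If only GST returns, the probe has probably washed off the lipids, so repeat from the protein incubation or start a new strip. If both stay faint, the inhibited secondary may be occupying the primary, and a fresh strip is the quickest way forward. I'd run a new one for any figure or quantitative comparison anyway.

Throw out the azide-containing secondary dilution through your usual azide waste. The borrowed milk is fine for storing unconjugated primaries, as long as you wash well before the HRP step.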